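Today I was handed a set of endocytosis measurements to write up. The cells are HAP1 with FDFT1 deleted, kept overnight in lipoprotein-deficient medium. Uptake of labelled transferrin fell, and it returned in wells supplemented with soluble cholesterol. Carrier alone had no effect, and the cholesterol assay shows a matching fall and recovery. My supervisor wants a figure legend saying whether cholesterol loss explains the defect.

Could the supplement have removed the block itself? I would worry about that with 25-hydroxycholesterol, since adding cholesterol alongside it can revive SREBP-2 target expression, and I would need those transcripts from the rescued wells. But these cells received no oxysterol, and their squalene synthase gene is gone. No change in transcription can restart their sterol synthesis. The ordinary reading holds, and the cholesterol assay agrees with it. I'll write that cholesterol depletion reduced transferrin uptake and that resupplying cholesterol restored it.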